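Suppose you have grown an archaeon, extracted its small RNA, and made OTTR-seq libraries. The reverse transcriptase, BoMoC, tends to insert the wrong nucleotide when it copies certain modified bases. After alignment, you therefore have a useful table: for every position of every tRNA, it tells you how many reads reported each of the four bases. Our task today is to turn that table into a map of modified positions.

Your first instinct may be to draw a line at five percent. But the background is higher at G and C than at A and U, and it often crosses that line where we have no reason to expect a modification. In a GC-rich tRNA, that puts most of the molecule at risk of a false call.

Can statistics rescue you? With enough reads, a site that is merely noisier than its peers becomes significant, even if you compare G only with other Gs. Repeat the experiment and the same error comes back. You have to move the line itself.

So here is what you do. First, set precursor reads aside. At each mature position, divide the non-reference count, k, by the coverage, n.

Second, group the rates by reference base, and call each group's 75th percentile t.

Third, calculate p = BetaCDF(t; k + 1, n − k + 1) for each site and make the Benjamini–Hochberg adjustment.

Fourth, and please underline this, a high-confidence call needs an adjusted p below 0.05 and a rate **above ten percent at G or C, or above five percent at A or U**.

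Fifth, keep the weaker significant sites as moderate-confidence candidates.

Sixth, use tRNAs with known maps to learn the shadow signals that recur near strong modifications and in short repeats, and remove them. Being next to a strong site is not enough to disqualify a call.

Now check your work. Plot known modifications and other sites on a log scale, one panel per base, and raise any line that much of the background crosses. Look for expected signals such as m¹G37. These numbers are empirical starting values from one protocol, so a new organism or enzyme calls for recalibration. Finally, remember that a rate rarely tells you the chemistry, and a quiet position may still hold something this method misses, such as pseudouridine.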